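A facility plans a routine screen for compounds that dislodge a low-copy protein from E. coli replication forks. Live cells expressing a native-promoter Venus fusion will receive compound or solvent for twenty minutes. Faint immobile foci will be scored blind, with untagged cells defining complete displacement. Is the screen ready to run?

Model answer: Its zero omits the carrier as well as the cargo, so anything the carrier contributes counts as cargo activity. Similarly, empty lipid-protein delivery disks can expand mouse blood progenitors, for unknown reasons, flattering the protein they normally deliver.

Venus is the carrier here. Binding could be overstated, and a fully effective compound discarded because foci remain.

The screen therefore needs a pilot. Unfused Venus can yield immobile, fork-like foci in some 30% of cells when untagged cells yield almost none, although laboratories disagree. Express Venus alone from the same promoter and translation signals, and use its score as zero. Proceed only if the fusion reproducibly exceeds both this and non-replicating fusion cells. Establish the smallest detectable cluster using replisome subunits of known copy number.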